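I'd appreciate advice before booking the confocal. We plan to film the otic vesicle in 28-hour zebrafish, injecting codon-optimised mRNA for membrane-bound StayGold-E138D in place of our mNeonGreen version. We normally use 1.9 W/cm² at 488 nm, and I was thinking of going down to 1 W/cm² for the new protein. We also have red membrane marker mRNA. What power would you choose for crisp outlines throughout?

Go up to 3.9 W/cm². E138D is about half as bright as mNeonGreen in such embryos, so your proposed setting would leave roughly a quarter of your usual signal. Doubling gives comparable images and still outlasts mNeonGreen. Confirm the factor by co-injecting each construct with your red marker, imaging identically, and comparing background-subtracted green-to-red ratios per embryo. Watch embryo health, as doubled power has not been shown to be harmless. If you can obtain mStayGold, use it at 1.9 W/cm² for similar brightness and much less fading. Otherwise, run E138D at double power.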